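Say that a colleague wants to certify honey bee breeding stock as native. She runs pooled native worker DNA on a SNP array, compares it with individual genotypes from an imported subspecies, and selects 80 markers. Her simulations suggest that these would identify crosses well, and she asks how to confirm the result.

Most people would simulate again with fresh pools. However, array pooling can inflate Fst, and fresh pools would share any such bias. She should type one pool's bees individually and calculate panel Fst both ways against the imported sample. If pooling raises it, a sensible though unproven precaution is to reset native frequencies of 0 and 1 to 0.025 and 0.975, then replace each native frequency f with the first Beta(200f, 200(1 − f)) draw nearer the imported frequency. If the simulations then miss her accuracy requirement, she should reassess using individually typed native bees.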